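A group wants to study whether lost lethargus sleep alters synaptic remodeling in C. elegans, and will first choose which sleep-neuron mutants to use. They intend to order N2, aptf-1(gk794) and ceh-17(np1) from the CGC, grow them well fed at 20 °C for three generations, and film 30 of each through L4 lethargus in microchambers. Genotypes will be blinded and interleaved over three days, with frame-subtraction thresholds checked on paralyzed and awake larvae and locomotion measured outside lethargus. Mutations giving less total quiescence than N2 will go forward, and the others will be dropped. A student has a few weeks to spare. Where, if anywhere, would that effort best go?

With 30 animals per genotype, and supposing total quiescence varies by 20 to 25% between individuals, the standard error of a difference from N2 will be about 5 to 6%. You could therefore detect a deficit of roughly 15 to 20% quite reliably. That is ample for choosing a useful sleep mutant, so more filming would buy little. Blinding and interleaving cover scoring bias and day effects, while the paralyzed and awake larvae and the locomotion measurements address mistaking altered movement for altered sleep.

The harder comparison is between the effect of each mutation and the effect of everything else in its strain. Losing aptf-1 disables sleep induction by RIS and should remove most lethargus immobility, a change unlikely to be swamped by anything. But ceh-17 affects ALA, whose main role is in stress-induced sleep, so its lethargus effect may be small or absent. Separately maintained, mutagenized stocks can differ from your N2 at tens to hundreds of sites, depending on their outcrossing history, and those differences could plausibly shift quiescence by the same 15 to 20%.

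Your rule selects mutations, yet the experiment compares whole strains. Background could send ceh-17 forward for a deficit it does not cause, or hide a modest real one and get it dropped. Three well-fed generations reduce the carryover from starvation but remove no variants, and any passengers would follow both strains into the synaptic work, where they could have effects of their own.

At 20 °C a generation takes about three and a half days, so four successive backcrosses and recovery of homozygotes should take around four weeks with genotyping. That removes about 94% of unlinked variants, although closely linked ones will remain, and the two strains can be handled in parallel.

Have the student backcross both alleles to your N2, recovering homozygous mutant and wild-type sibling lines from each final cross. Then film those lines alongside N2 as planned, advancing a mutation if it shows less quiescence than its wild-type siblings and dropping it otherwise.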